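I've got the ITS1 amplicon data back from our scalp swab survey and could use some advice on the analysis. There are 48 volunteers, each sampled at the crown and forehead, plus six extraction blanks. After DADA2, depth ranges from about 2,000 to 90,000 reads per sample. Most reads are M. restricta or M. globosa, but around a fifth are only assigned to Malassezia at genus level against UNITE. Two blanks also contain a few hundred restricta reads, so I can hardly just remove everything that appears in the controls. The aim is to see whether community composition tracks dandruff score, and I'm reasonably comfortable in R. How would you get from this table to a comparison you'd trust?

I'd resolve the genus-only reads, keep restricta, and make the main test a mixed model of the restricta to globosa ratio.

BLAST the most abundant unresolved ASVs against Malassezia type-strain sequences, since a handful probably account for most of that fifth. Assign species where there's a clear winner at roughly 98 to 99% identity over the full length, and keep the rest as separate unnamed groups. Also check that you trimmed primer read-through, avoided fixed-length truncation and didn't lose many reads at merging, because ITS1 length varies between species.

A few hundred restricta reads in two blanks most likely reflects spillover from samples, so check their plate neighbours. Use decontam's prevalence method to flag reagent contaminants, reviewing the list by hand because six blanks give limited power. Don't subtract blank counts. Keep the 2,000-read samples if their rarefaction curves level off, and check that dandruff score doesn't track depth or extraction batch.

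Calculate the log ratio with 0.5 added to both counts, then fit logratio ~ dandruff + site + batch + (1 | volunteer) in lmerTest, adding age, sex and antifungal shampoo use if recorded. The random effect matters because you have 48 independent people. Plot the data and report the slope with its confidence interval, treating a dandruff by site interaction as secondary.

For overall composition, rarefy to about 2,000 reads and run adonis2 on Bray-Curtis distances with the same covariates and by = "margin". Analyse each site separately, with crown as primary, because permuting within volunteers can't test a score that is constant within each person. For individual taxa, use ANCOM-BC2 with a volunteer random effect, a 10% prevalence filter and FDR correction.

I'd trust an association that survives dropping samples below 5,000 reads, excluding the batches with positive blanks, and undoing your manual assignments. It will still describe proportions, so you'd need qPCR to say that people with dandruff carry more yeast.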